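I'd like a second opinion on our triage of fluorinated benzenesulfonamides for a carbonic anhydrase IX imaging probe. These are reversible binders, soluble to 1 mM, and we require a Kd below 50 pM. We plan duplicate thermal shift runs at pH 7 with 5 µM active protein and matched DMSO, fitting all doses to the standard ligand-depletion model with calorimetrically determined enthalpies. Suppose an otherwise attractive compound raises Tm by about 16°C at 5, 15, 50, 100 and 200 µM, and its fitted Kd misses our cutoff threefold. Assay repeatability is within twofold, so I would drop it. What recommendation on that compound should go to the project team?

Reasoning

What should the dose series look like under this model? Binding is taken to stay at equilibrium during heating. Extra free ligand then keeps raising Tm, even after the protein is saturated. At 5 µM there is almost no spare ligand, while at 200 µM there is a large excess. I would expect several more degrees across that range. Your compound gives none, so the model does not describe it.

Could the free concentration have stopped rising? Solubility to 1 mM makes that unlikely. Matched DMSO removes a solvent trend. The active protein concentration is known, and reversibility excludes a permanent adduct. Measured enthalpies help the extrapolation, but they cannot repair the wrong curve shape.

What else gives the full shift at one equivalent? Very slow dissociation could. If the complex unfolds before the ligand exchanges, it melts as its own species, and free ligand hardly matters. Is that plausible here? A Kd of 50 pM with an association rate of a million per molar per second implies a lifetime of over five hours. Heating shortens that, but a tighter or slower binder could outlast the melting transition. Binding to unfolded protein could also flatten the curve, though it would have to be surprisingly strong to do so from 5 µM.

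Does twofold repeatability make a threefold miss decisive? No, because a misfitted curve can repeat very well. The missing rise at high doses would tend to make the fit understate affinity.

I would tell the team to keep the compound and mark its Kd as unresolved. I am confident the fitted number is unreliable. Slow release is my best explanation, and it would be useful in an imaging probe. Decide after a competition measurement at constant temperature against a characterized tight binder, incubated until the result stops changing.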